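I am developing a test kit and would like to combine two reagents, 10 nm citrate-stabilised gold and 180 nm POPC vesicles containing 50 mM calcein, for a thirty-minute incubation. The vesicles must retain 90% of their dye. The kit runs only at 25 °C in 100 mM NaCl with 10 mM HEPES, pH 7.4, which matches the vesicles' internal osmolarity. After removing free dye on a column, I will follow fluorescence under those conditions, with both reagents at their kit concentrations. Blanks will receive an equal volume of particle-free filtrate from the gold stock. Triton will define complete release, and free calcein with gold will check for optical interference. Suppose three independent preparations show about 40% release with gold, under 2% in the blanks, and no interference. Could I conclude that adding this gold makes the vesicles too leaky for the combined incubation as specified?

Forty percent release is four times your allowance, so only a large artefact could change the verdict. The blanks leave little room for one arising from the vesicles themselves. At under 2%, they show that handling, dilution and thirty minutes in this osmotically matched buffer cause almost no leakage. Because they receive filtrate from the gold stock, they also cover free citrate, soluble contaminants and any shift in pH or osmolarity from the addition.

Could the fluorescence exaggerate the loss? Gold absorbs light and can quench nearby dyes, but your free calcein check shows no interference, and quenching would tend to hide release anyway. Calcein at 50 mM is strongly self-quenched, so partly emptied vesicles can brighten a little and make the percentage inexact. That still requires substantial dye to have escaped, and it could not plausibly turn a loss below 10% into 40%. The column removes the initial free dye, Triton sets the upper end of the scale, and three independent preparations make one fragile batch an unlikely cause.

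Citrate-stabilised gold may well aggregate in 100 mM NaCl, so the damage could come from clusters as well as single 10 nm particles. That would matter if you were claiming a mechanism or a particle size effect. Here, whatever the gold does in this buffer is also what it will do in your kit. Similarly, you can't tell whether every vesicle loses some dye or a minority lose all of it, but either fails a requirement for 90% retention. Other temperatures, concentrations or lipids might behave differently, yet you have tested the ones the kit will actually use.

So yes, with those results you could conclude with high confidence that adding this gold makes the vesicles too leaky for the incubation as specified. They retain roughly 60% of their dye where you need 90%, and I would reject that combination without running further controls.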